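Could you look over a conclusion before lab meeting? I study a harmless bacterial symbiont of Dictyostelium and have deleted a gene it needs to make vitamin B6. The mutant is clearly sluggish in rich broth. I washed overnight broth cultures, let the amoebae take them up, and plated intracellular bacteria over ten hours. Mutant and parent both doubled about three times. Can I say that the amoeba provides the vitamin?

Not yet. Even sluggish cells can bring enough B6 from broth for three doublings, because washing leaves internal stores intact and demand inside amoebae may be lower.

Grow both strains in defined medium with B6 low enough to limit the mutant's yield without reducing viability, and in parallel with ample B6. Repeat the uptake assay with each culture, with and without added vitamin, and sample for longer. If only the depleted mutant stalls and B6 rescues it, stores probably hid a need for synthesis. Pursue host supply if it keeps pace for many generations unsupplemented.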